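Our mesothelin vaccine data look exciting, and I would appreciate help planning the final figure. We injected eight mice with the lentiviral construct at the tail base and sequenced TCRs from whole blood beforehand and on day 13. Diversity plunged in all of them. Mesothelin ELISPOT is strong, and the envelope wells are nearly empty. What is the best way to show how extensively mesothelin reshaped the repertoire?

First repeat the experiment with a sequenced empty-vector arm, keeping preparation, dose, route and timing identical. Insert-free particles can produce a comparable plunge, perhaps tenfold, though evidence across platforms is sparse. Quiet envelope wells leave the rest of the preparation untested.

Using depth-matched clonotype frequencies p, calculate D = exp(−Σ p ln p) and plot each mouse's log10(D_after/D_before) by arm. Only the gap supports a mesothelin effect. Also plot V/J usage and the share occupied by clones over 1%, which may separate the arms more clearly. Until then, say only that diversity fell after immunization, and report ELISPOT separately.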